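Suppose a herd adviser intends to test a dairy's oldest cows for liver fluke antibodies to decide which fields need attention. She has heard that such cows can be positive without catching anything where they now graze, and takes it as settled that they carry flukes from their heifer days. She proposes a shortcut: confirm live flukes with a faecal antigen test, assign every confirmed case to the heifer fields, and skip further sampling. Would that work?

Start with how a positive arises. A cow could have been infected as a heifer (H), in an earlier adult season (A), or this season (S). Each route can produce both antibodies and faecal antigen, so a double positive means H or A or S. The shortcut needs it to mean H alone.

Cows can indeed stay positive years after leaving pasture, probably because untreated heifer infections survive. But grazing cows remain open to A and S, and antigen shows live flukes whenever they arrived.

To isolate S, we need cows that start negative. Reconstruct grazing and treatment histories, then select untreated seronegative cows before turnout, including some bound for dry-cow pasture. Retest about four weeks after housing, once antibodies have had time to appear:

Seasonal risk = newly positive cows / initially negative cows retested.

Any seroconversion shows adult transmission. Zero indicates low risk that season, though a small group can miss light transmission.

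Reject the shortcut and follow negative heifers too. If only heifers convert, try heifer control first while retesting cows. If cows convert, include them and their pastures.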